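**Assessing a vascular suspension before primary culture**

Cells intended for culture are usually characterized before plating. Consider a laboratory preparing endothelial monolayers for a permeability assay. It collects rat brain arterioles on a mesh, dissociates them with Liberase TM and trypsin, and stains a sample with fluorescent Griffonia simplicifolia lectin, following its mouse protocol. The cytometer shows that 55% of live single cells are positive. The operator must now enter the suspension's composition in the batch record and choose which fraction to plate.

This population should be recorded as presumptive vascular smooth muscle. In rat arteriolar digests of this kind, the lectin can bind muscle cells while sparing CD31-positive endothelium. Borrowing the mouse interpretation could therefore inflate the endothelial estimate twofold or more and seed the wrong cells.

Because the evidence is sparse and laboratories differ, first verify the pattern locally. Combine lectin-FITC, anti-CD31-PE and a separately colored anti-CD11b in one tube. The lectin and CD31 should mark distinct populations. If they overlap considerably, lectin binding alone cannot identify smooth muscle.

Smooth muscle (%) = 100 × (lectin-positive, CD31-negative, CD11b-negative cells) ÷ (all live single cells).

For the monolayers, count and collect CD31-positive, CD11b-negative cells. Confirm the lectin fraction by quantitative RT-PCR against whole cortex and the antibody-positive cells. Acta2 and Myh11 should be higher, and endothelial, myeloid, glial and neuronal markers lower.

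Repeat the co-stain whenever the lectin product, enzymes or disease model changes. Sections, capillary pericytes, other organs and other species each require their own validation.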